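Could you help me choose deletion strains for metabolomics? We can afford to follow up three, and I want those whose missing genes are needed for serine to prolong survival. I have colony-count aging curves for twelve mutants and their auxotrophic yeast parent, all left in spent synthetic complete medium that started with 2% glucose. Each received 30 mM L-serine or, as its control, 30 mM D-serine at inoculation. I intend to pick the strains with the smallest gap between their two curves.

Hold off on ranking. Although it cannot replace L-serine nutritionally, 30 mM D-serine can itself extend lifespan, so a small gap could mean that both isomers work. High-dose L-serine can also bypass a gene needed at lower doses.

Repeat with untreated cultures and both isomers at 5, 10 and 30 mM. Find a dose where only L helps the parent, probably 5 mM, though evidence across strains is lacking. Choose mutants that lose that benefit against their own untreated baselines yet still respond to glucose restriction. Collect metabolomics samples at that dose.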